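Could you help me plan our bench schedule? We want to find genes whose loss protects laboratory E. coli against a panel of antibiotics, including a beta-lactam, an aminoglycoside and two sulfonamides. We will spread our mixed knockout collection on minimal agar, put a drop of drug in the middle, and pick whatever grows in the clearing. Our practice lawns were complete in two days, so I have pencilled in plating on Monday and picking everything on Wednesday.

Keep Wednesday for the beta-lactam and aminoglycoside, but move sulfonamide picking to the following Monday. Your practice lawns tell you how fast cells grow with little or no drug. Within a sulfonamide clearing, even protected mutants can be slowed enough to need about a week, so Wednesday's reading could miss them all.

Photograph those plates at 48 hours, mark empty zones as inconclusive, and continue incubating them beside parent-only plates to gauge background growth. A week is a working figure, so check in your medium that the library's surplus of colonies has stopped rising.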